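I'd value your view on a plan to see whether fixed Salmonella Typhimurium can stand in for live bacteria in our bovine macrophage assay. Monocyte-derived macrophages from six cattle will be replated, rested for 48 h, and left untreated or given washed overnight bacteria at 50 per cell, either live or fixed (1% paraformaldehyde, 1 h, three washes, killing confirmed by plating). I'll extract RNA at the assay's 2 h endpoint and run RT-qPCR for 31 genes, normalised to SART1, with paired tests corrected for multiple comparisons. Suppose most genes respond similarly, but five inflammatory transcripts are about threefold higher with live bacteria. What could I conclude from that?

Each animal supplies its own comparison, so variation between cattle is largely accounted for. Threefold is about 1.6 cycles, comfortably beyond normal qPCR scatter, and I'm assuming those five survive your correction. A shift in SART1 would move the whole panel, so it wouldn't readily explain five genes standing apart.

I do wonder about timing. Inflammatory transcripts can be climbing steeply at 2 h, and if fixed bacteria are taken up or sensed a little later, the same response could look threefold smaller simply because it lags. That would matter if you wanted to claim that live bacteria trigger a distinct programme or a higher peak. But you're asking whether fixed bacteria can replace live ones in an assay that is read at 2 h. Whether the response is delayed or weaker, the substitution changes that readout by the same amount, so you don't need a time course to make this decision.

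You could conclude that fixed bacteria reproduce much of the panel's 2 h response but give about a third of the live level for five inflammatory transcripts, so they aren't a like-for-like replacement in this assay. Keep live bacteria for the full panel or any question involving those five. Fixed bacteria are a reasonable stand-in for the other genes where the confidence intervals on the paired differences fall within a margin you can accept.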